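Is a comparison fair simply because everything receives the same treatment? Consider programs that reconstruct genes from short sequencing reads. Lightly cleaned reads serve Trinity well, but SOAPdenovo-Trans recovers far more after strict cleaning, probably because it tolerates residual errors badly. Giving both the lightly cleaned reads handicaps one.

Or consider grid cells, neurons whose joint activity traces a doughnut shape. Analysing the busiest moments makes the shape clearer in recordings than in simple simulations, while random moments favour the simulations. Busy moments probably reflect rhythm in one and noise in the other. In each case, choosing the treatment helps to choose the winner.

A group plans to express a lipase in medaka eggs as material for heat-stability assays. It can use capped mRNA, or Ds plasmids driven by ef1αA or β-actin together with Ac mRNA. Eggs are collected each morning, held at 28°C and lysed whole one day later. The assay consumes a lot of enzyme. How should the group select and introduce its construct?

Here the contestants are constructs, and the treatment likely to go unquestioned is injection into the cytoplasm, the medaka custom. That custom serves expression within the embryo, but these lysates include everything around it too. A cytoplasmic pilot would show a near tie and conceal the best option.

Which option that is has to be known from the eggs themselves. Yolk injection lifts ef1αA reporter activity about 3.5-fold, helps mRNA far less and slightly reduces β-actin output. The yolk syncytial layer may favour ef1αA, although this is unproven.

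The group should therefore pair ef1αA with yolk delivery, injecting one-cell eggs with 2–4 nL of 10 ng/µL plasmid and 100 ng/µL Ac mRNA. A quarter more eggs will cover the added mortality. Harvest should stay at one day, since activity then falls. To confirm the gain for the lipase, compare lysate activities from both sites before discarding any construct.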